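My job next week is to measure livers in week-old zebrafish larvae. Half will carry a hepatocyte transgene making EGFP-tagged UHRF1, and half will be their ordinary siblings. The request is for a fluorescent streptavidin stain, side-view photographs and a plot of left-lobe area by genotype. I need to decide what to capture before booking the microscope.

I need green images too. By this age, transgenic livers can go dark with streptavidin while siblings still stain, so I could record an existing organ as missing. The stain binds biotin, and my bet is that these hepatocytes lose specialised jobs, including stocking it. Both labels give similar areas on day 5, though I have a nagging suspicion that EGFP might overlook altered tissue later. I'll trace transgenics by EGFP and siblings by streptavidin, and check the endpoint outlines against anatomy with a nuclear counterstain.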